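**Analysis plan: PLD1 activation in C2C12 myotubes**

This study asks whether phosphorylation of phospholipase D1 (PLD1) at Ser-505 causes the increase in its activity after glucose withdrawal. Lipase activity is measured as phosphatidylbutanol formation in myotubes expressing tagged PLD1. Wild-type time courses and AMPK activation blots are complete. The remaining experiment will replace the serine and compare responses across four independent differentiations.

An inactive enzyme shows no stimulated rise, whether or not phosphorylation controls it. The customary S505A substitution reportedly eliminates basal PLD1 activity, so our test construct will be S505Q, which removes the site while sparing resting function. Because support for this choice is sparse, we will assay both, as we would at an uncharacterised site.

Construct selection will use fed cells only. At matched expression, we will compute (M − V)/(W − V) from mutant, empty-vector and wild-type activities. If endogenous activity dominates, we will silence native PLD1 and express resistant constructs. A mutant qualifies if its fraction is near one relative to replicate variation. If neither qualifies, we will report that these mutants cannot answer the question.

We will then examine glucose withdrawal, reporting absolute activities and fold changes. An intact baseline with a lost response will support the hypothesis, provided AMPK activation persists and mutant phosphorylation falls. Catalytically inactive PLD1 will define complete loss of function, and S505E will serve as a possible phosphorylation mimic.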